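An error in what a calculation takes as given reappears in what it estimates.

Ecologists measuring ammonia oxidation add isotope-labelled ammonium to water and often treat the labelled fraction as constant. Microbes meanwhile release unlabelled ammonium, and the uncounted dilution is recorded as slower oxidation, although the time course looks straight.

Physiologists calibrating a voltage dye often calculate voltages from borrowed ion permeabilities. Overstating those for sodium and chloride shrinks the voltage range, making the dye seem too sensitive. Here too, a smooth fit conceals a false premise.

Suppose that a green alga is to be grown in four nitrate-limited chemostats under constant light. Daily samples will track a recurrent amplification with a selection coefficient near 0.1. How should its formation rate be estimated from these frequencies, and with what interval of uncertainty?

The premise here is how the population turns over. A Wright–Fisher model would fix this, like the label fraction or permeabilities, omitting overlapping generations, nutrient-dependent growth and start-up. Timing errors could then pass into the rate.

The analogies cannot supply the direction. Under yeast-like chemostat conditions with such selection, the rate is inflated three- to fivefold and credible regions miss it, although selection is recovered. The algal factor needs measuring.

Take the rate and interval from an explicit chemostat model, using the alga's growth parameters and starting at inoculation. Before substituting Wright–Fisher, fit both models to chemostat simulations with known rates, recording interval coverage and bias. If a true 10⁻⁵ returned as 3 × 10⁻⁵, you would divide the Wright–Fisher rate by three.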